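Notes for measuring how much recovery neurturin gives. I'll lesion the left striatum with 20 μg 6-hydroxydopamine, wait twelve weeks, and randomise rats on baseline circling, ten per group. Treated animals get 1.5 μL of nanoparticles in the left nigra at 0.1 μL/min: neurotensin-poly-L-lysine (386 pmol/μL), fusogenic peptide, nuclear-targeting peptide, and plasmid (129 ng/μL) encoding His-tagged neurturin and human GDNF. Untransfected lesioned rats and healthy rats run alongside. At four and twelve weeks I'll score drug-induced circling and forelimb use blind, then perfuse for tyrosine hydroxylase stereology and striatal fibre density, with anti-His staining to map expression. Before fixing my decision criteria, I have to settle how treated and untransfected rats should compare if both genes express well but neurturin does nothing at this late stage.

Treated and untransfected rats would match under an inactive neurturin only if everything else in the treatment were inert. Ageing, repeated testing and spontaneous recovery are shared and should cancel. The nigral injection, carrier, plasmid DNA and second gene are not shared.

The delivery procedure is one possible source of benefit. Needle injury and DNA-induced inflammation can release trophic factors, and neurotensin acts on dopamine neurons. However, a single small dose, containing about 0.6 nmol of conjugate and 0.2 μg of DNA, would have to produce reinnervation lasting months in an established lesion. These effects are more likely to be small and transient.

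The second gene is much more important. GDNF is a potent trophic factor for dopamine neurons, the human protein is active in rats, and it signals through RET, as neurturin does. Its receptor partner, GFRα1, is abundant in the nigra. A striatal 6-hydroxydopamine lesion usually leaves some surviving neurons and fibres, and even at twelve weeks GDNF can restore tyrosine hydroxylase expression and promote sprouting, although it cannot replace dead cells. Its effect could be as large as the one sought from neurturin. Anti-His staining would locate neurturin without showing which protein caused recovery.

If both genes express well and neurturin does nothing, treated rats should still be expected to outperform untransfected rats, with less circling, more tyrosine hydroxylase-positive neurons and probably some gain in fibre density and forelimb use, clearer at twelve weeks. Nigral delivery and a severe lesion could limit the striatal benefit, but zero difference is the wrong null. The decision criterion should be improvement over a group given identical nanoparticles encoding GDNF alone, which measures what neurturin adds. To measure what neurturin achieves by itself, GDNF should be removed and a neurturin-only plasmid compared with an empty or inert-reporter plasmid. If GDNF is a slip for GFP, the plasmid map should be checked, since only a small difference would then be expected.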